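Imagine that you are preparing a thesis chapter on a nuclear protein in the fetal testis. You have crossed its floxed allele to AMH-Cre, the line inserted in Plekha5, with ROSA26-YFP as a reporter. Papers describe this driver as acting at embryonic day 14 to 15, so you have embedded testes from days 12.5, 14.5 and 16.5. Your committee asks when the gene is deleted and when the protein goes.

Collect embryos before day 12.5. By then this driver can have labeled essentially all Sertoli cells, with protein disappearing roughly a day later. Published dates tell you only that deletion has already happened. Add day 11.5, sexed by PCR, and day 13.5. In each embryo, count the fraction of Sertoli cells with YFP and, separately, the fraction of those lacking protein. Report each change as an interval, or say "by" your earliest stage if it is fully labeled. Results differ between labs, so check your own colony, including whether 11.5 is negative.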